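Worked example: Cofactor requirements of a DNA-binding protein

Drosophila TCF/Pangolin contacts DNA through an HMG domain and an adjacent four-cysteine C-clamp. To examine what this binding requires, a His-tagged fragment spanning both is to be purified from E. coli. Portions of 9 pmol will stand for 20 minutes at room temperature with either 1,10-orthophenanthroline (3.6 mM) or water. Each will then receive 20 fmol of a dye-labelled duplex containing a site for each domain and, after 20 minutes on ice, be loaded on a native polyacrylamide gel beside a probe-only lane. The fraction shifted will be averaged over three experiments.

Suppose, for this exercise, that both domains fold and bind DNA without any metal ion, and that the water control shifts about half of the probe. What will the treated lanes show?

Let's follow the protein first. It comes from E. coli, perhaps carrying some zinc or a little nickel from purification, and meets a large excess of phenanthroline. The chelator can take those metals, but we have stipulated that neither domain needs them. The His tag stays attached, and the protein remains folded.

Could 3.6 mM phenanthroline damage it some other way? We have 450 times more protein than probe, yet only half the probe shifts, so we aren't protected by saturation. In a simple binding model, halving the active protein or its affinity would reduce the shift from a half to a third. We would thus need substantial inactivation to see a clear loss. Phenanthroline is soluble at this concentration and doesn't itself react with cysteines, and a few millimolar for 20 minutes is unlikely to unfold much protein. With copper it can promote thiol oxidation or, given a reductant, DNA cleavage, but we have added no copper and have no reason to assume significant contamination.

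Next we add the duplex. Could the chelator occupy the DNA or dim its dye? Free phenanthroline is essentially uncharged at ordinary binding pH and associates only weakly with DNA, so it should compete poorly with a protein recognising two adjacent sites. On the gel, the free probe and complex migrate away from most of the neutral chelator. Any dimming shared by both bands also cancels when we divide shifted signal by total signal. We have found no likely route that removes much complex from the final count.

We therefore expect the treated lanes to look like the water controls, with about half the probe shifted to the same position and the remainder running level with the probe-only band. The three-experiment averages should agree within ordinary experimental scatter.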